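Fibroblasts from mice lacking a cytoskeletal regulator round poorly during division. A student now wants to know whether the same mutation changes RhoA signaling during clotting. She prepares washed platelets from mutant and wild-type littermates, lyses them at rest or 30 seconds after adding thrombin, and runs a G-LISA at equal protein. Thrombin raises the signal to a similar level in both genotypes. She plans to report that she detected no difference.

**1. How does a reading like hers arise?**

The plate captures GTP-bound RhoA from a lysate of many cells, so the signal is a population average. In proliferating cultures, that average spans the whole cell cycle. An increase confined to G2 can therefore nearly vanish, which is why cells with a division defect should be assayed in synchronized fractions as well as asynchronously.

**2. Could that kind of dilution explain her matching readings?**

It could not, because platelets have no nucleus and do not pass through a cell cycle. Her samples contain no premitotic minority whose signal could be swamped. The concern would apply if she went back to study rounding in the fibroblasts, but it has no bearing on an acute thrombin response in platelets.

**3. How should she finish the analysis?**

She should proceed as planned. After subtracting the blank and confirming that the readings lie in the linear range, she compares genotypes at rest and after stimulation, treating each mouse as a replicate. She can then report no detectable difference under those conditions, with a confidence interval.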